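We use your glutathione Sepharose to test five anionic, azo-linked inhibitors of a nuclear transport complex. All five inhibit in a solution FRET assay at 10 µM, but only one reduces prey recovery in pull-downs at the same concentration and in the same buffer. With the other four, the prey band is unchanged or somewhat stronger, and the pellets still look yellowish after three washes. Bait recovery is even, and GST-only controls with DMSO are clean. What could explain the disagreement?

My best bet is that the four compounds accumulate on the beads and hold prey there nonspecifically. Anionic azo compounds can aggregate or stick to glutathione Sepharose itself, and GST has a ligand site that binds such molecules. The yellow pellets show that compound is retained, which could both deplete free inhibitor and provide a new surface for prey. Your DMSO controls contain no compound, so cannot reveal this.

Alternatively, the four may be false positives in FRET, since azo compounds are often good quenchers. Both artefacts can occur together. Less likely, bait is so concentrated on the beads that only the strongest inhibitor competes, although that would not explain stronger bands.

To tell these apart, incubate prey with plain resin, GST beads and bait beads, each with DMSO or 10 µM compound. Prey appearing on either control with compound confirms artificial capture, and the colour shows whether resin, GST or bait retains the dye. Measure supernatant absorbance against a sample without beads to estimate depletion. Also add each compound to donor alone and to a linked donor and acceptor control. Signal loss there means optical interference, whereas true disruption should restore donor emission as acceptor emission falls.

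If the compounds stick, compare all five in solution, since the pull-down may simply favour the one that stays off the beads. If they cover a flexible motif, as lysine-binding tweezers do, use fluorescence anisotropy. Preincubate about 50 nM Cy5-labelled motif peptide with one shared, soluble compound concentration, starting near 20 µM. Then titrate in the partner, holding peptide and compound constant. Add compound first, with consistent timing, because it may not displace a tight, preformed complex. Rank by the fold increase in apparent KD over DMSO, treating overlapping confidence intervals as ties. Check total intensity and free dye for optical artefacts. For folded interfaces, test the untagged complex by ITC.

For confirmation by pull-down, add 0.01 to 0.05 percent Tween 20, use the least resin and bait that give a clear band, and try 250 to 300 mM NaCl washes if the complex tolerates them. Preincubate compound with its target before adding the partner, then capture for just 15 minutes. Eluting with 10 to 20 mM glutathione at pH 8, rather than boiling, helps leave nonspecifically bound prey behind. Titrate from 1 to 50 µM, and repeat the FRET with the same detergent, since lost activity suggests aggregation.

If sticking persists, try biotinylated bait on magnetic streptavidin beads, repeating the bead controls. Keep all five in contention until you have compared them in solution.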